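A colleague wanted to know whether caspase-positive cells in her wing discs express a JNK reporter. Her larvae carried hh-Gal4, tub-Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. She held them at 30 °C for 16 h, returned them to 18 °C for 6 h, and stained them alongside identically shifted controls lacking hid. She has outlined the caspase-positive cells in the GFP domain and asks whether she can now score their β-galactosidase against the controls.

Go ahead and score the discs as planned. A long induction causes trouble when cells are free to complete apoptosis. Cells far into that process lose puc-lacZ signal, so 16 h of hid followed by recovery can make JNK activation look confined to survivors. In that setting, about 6 h of induction and 6 h of recovery gives a better view of the dying cells.

These larvae, however, express p35 in the same cells as hid. It blocks the execution of death, and the resulting undead cells keep expressing the reporter while still staining with cleaved caspase antibodies. The cause of the signal loss is therefore absent. The 22 h since the first shift also allows ample time for β-galactosidase to accumulate, so there is no reason to repeat the experiment with a shorter pulse.

She should use matched imaging settings and compare the outlined cells with the corresponding posterior region of the controls. If their signal is higher, she can report JNK reporter activation in undead cells.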